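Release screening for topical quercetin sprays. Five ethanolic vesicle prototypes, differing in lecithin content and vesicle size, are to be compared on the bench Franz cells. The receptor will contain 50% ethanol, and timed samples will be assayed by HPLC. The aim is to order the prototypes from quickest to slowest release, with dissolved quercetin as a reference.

1. Select hydrophobic 0.2 µm PTFE in place of nylon. This choice matters most. On nylon, a lipid-rich quercetin formulation can lose about two thirds of its PTFE rate and fall from first place to last. Nylon also keeps more drug and delays its appearance.
2. Presoak the discs for 60 minutes in a 1:1 mixture of ethanol and water by volume, because drug needs wetted pores to diffuse through.
3. Run all five prototypes and the reference in replicate, recording rate and lag. Never justify substituting nylon on the grounds that the reference far outpaces the prototypes. Solution rates are nearly equal on the two materials, while the membrane itself can exaggerate the slowness of vesicles.
4. Cut each spent disc into pieces, sonicate in 1 mL of ethanol for 15 minutes and assay to learn how much quercetin stayed behind. Keep the extract away from nylon filters to avoid further loss.
5. Name the membrane with the results, since lower retention and shorter lags do not guarantee true rates. Report the order obtained on PTFE.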